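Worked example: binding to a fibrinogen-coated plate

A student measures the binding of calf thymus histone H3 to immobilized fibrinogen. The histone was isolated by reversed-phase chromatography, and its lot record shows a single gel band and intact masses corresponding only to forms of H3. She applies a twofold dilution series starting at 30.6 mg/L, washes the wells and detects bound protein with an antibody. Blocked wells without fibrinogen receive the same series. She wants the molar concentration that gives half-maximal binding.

Converting mass to molarity requires knowing which protein the mass represents. For thymus histones, difficulty arises when a bulk fraction is taken for a single protein. The arginine-rich fraction, type VIII-S, is traditionally called H3, yet H4 and H2 variants can make up most of it. Such material is dosed by mass and described as mixed core histones.

The protein in this example was individually purified, and its identity was confirmed by electrophoresis and mass spectrometry. The standard calculation therefore applies without further analysis of composition.

First, divide 30.6 mg/L by 15.3 kDa to obtain a top concentration of 2.0 µM. The following wells contain 1.0, 0.50 and 0.25 µM, and so on. Next, subtract the signal in the wells without fibrinogen at each concentration. Finally, fit the corrected signal to S = Smax × C/(K + C), where C is the H3 concentration, and check that the data approach a plateau. The fitted K is reported as the H3 concentration giving half-maximal binding under these assay conditions.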